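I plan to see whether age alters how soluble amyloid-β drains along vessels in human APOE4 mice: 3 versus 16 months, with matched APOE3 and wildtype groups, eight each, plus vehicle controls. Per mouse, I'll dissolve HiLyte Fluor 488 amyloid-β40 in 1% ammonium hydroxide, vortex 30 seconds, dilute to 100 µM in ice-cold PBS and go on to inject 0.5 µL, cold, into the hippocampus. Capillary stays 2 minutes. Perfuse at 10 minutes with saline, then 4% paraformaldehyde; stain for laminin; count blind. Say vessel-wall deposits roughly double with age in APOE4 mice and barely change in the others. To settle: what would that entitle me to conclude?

If this experiment misled despite clean controls, the likeliest hidden step would be the state of the peptide at injection. Vehicle contains no peptide, and blind counting cannot distinguish retained soluble material from lodged clumps. At 100 µM, amyloid-β40 can form fibrils, so the deposits could in principle report aggregate trapping.

For that to change the answer, a substantial share would have to aggregate within minutes. The preparation works against this: ammonium hydroxide disfavours assembly, each dose is made fresh and kept cold, and amyloid-β40 is the slower-aggregating form, typically needing hours or longer without seeds or sustained agitation. The brief vortex occurs at high pH, and the peptide starts to dilute once injected. Some small oligomers are possible, but extensive fibril formation is unlikely. Large clumps would also tend to remain by the needle track, and variation between preparations would add scatter across groups rather than single out old APOE4 mice.

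A second possibility is that old APOE4 vessels merely look brighter, through autofluorescence, or capture tracer on existing amyloid. Vehicle injections would reveal the former. The latter needs an established amyloid burden, which mice carrying human APOE without a mutant APP transgene are not expected to have at 16 months.

The result would therefore support the conclusion that ageing increases vessel-wall retention of amyloid-β40, delivered in soluble form, more in APOE4 mice than in APOE3 or wildtype mice, provided the age-by-genotype comparison bears this out. That is reasonable evidence of disturbed perivascular drainage of the peptide. A count at 10 minutes does not measure a clearance rate or separate slower transport from stronger wall binding, so doubled deposits should not be reported as halved drainage. The design can proceed as planned.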